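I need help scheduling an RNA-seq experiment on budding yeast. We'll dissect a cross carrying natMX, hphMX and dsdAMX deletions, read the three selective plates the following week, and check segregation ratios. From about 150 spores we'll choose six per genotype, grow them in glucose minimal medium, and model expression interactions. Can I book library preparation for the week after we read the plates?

Your timetable commits expensive work to samples chosen by a stand-in for the property you care about. Mistakes in that kind of screening are cheap to fix before selection and costly afterwards, and a correct overall ratio won't reveal them, since opposite errors offset each other.

Here, the reads might eventually expose a supposedly deleted gene being expressed, but by then a class of six could be down to four. If nobody looked, the mixed classes would tend to understate your interactions.

Allow an extra week for the dsdAMX locus. Its D-serine calls can be wrong much more often than antibiotic calls, though the evidence is sparse and the cause unknown. Before choosing strains, type the stocks by colony PCR, positives and negatives alike. Use three primers, in the flank, the cassette and the native gene, so that each allele has its own band size, with parental and no-template controls. Spot-check the antibiotic loci in about 30 strains. Pick your six per class from confirmed genotypes, and when the reads arrive, verify that each deleted gene gives only background signal.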